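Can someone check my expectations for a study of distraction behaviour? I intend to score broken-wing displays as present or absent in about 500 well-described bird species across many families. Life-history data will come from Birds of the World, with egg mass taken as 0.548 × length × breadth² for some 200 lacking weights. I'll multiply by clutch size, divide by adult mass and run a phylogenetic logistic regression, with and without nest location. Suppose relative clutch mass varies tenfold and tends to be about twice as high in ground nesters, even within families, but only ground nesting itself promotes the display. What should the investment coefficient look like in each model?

I'll start with the egg masses, since 0.548 is an average and the true coefficient varies with egg shape and density. That variation is roughly a few percent among species, whereas relative clutch mass spans tenfold and differs twofold by nest location. To distort the comparison seriously, the error would need to reach tens of percent or be large and aligned with nesting habit. It also affects only about 200 of the species, so I'd expect negligible blurring.

Next I think about what investment stands in for. Ground nesters have about twice the relative clutch mass and are more likely to display, so high investment predicts the display even though it does nothing to cause it. Could the phylogenetic correction remove that association? I don't think so, because it accounts for resemblance through shared ancestry, and this link holds even within families. A twofold shift is also a substantial part of a tenfold range, so investment should carry useful information about nest location.

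Without nest location, I'd therefore expect a positive investment coefficient, quite probably significant with 500 species if the ground-nesting effect is reasonably strong. With nest location included and accurately scored, I'd expect it to fall to about zero, with an interval that usually spans zero, while ground nesting takes a positive coefficient. The correlation between predictors may widen that interval somewhat, but enough variation should remain within nesting categories to separate them. I'd read the drop as confounding by nest location, which your two models are well set up to reveal.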